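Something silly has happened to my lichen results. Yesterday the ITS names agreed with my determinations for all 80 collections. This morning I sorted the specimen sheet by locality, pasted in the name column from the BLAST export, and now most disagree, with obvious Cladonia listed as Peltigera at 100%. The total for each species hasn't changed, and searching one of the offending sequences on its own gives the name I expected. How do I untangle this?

You've almost certainly pasted names in the BLAST export's order alongside specimens that are now in locality order. That explains the unchanged species totals and the correct result when you search a sequence alone. Your sequences and determinations should be fine, and nothing needs resequencing.

Save a copy of the sheet as it stands, then rebuild the column by matching on collection number.

- Put the untouched BLAST export on its own tab, called BLAST. Make sure each query has an ID that exactly matches the specimen sheet, removing primer suffixes or stray spaces in a new column if needed.
- If there are several hits per query, keep just the one you accepted, so each ID appears once.
- Delete the pasted names, along with any identities or accessions pasted with them.
- With IDs in column A of both tabs and names in column B of the export, enter =XLOOKUP(A2,BLAST!A:A,BLAST!B:B,"missing") and fill down. In older Excel, use =VLOOKUP(A2,BLAST!A:B,2,FALSE).
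- Compare the result with your determinations. All 80 should agree again, and any missing matches will probably be ID formatting, such as lost leading zeros.

If disagreements remain, check whether this morning's sort moved only some columns, separating collection numbers from their determinations or localities. Compare a few rows with your packets or field notebook, which is worth doing anyway. If those are scrambled, restore yesterday's file from version history or a backup, and run the lookup on that.

If the export has no query IDs, download it again with them included, or rerun the original FASTA as one batch. That is safer than trying to reconstruct the order or moving names by hand to where they seem to belong.

Once the names are linked by ID, you can sort by locality whenever you like, provided you select the whole table. Remember to regenerate any labels or records you made from this morning's version.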